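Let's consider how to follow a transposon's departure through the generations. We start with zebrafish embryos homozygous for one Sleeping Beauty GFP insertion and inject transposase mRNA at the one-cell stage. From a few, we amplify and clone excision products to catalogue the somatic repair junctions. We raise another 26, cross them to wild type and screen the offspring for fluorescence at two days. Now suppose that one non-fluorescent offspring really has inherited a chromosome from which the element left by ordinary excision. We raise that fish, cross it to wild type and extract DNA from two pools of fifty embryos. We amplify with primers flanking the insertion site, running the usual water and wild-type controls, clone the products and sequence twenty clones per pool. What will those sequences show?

Let's follow the chromosome. Sleeping Beauty sits between duplicated TA dinucleotides, and when it leaves, end joining usually produces TACAGTA or TACTGTA where the wild-type site has a single TA. That is a five-base addition, although some repairs lose or gain other bases. Our injected embryos contain many independent repairs, so their catalogue is varied. Our non-fluorescent offspring, however, came from one gamete and carries just one junction in every cell. Its other chromosome came from the wild-type parent and never held the element.

When we cross that fish to wild type, half the embryos inherit the junction, each as a heterozygote. Fifty embryos contribute a hundred copies of the locus, of which about 25 carry the footprint. Our flanking primers amplify both alleles, so the other 75 come along too.

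Could we lose one allele during PCR or cloning? With a difference of only a few bases, both should amplify and ligate almost equally. Heteroduplexes repaired in the bacteria may nudge the ratio, but should not erase either sequence.

Could the footprint instead come from our earlier cloned excision products? To supply a quarter of the clones, stray DNA would have to compete with thousands of genomic templates while sparing both the water and wild-type controls. With clean controls that is unlikely, and carryover from the somatic amplifications would also tend to give assorted junctions.

So we expect roughly fifteen wild-type clones and five footprint clones per pool, with about two to nine footprints being ordinary sampling variation. The chance of finding none in twenty is only about 0.3%. Apart from occasional polymerase errors, every footprint clone in both pools should show the same junction, most likely one of the two canonical sequences, because all descend from a single excision.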